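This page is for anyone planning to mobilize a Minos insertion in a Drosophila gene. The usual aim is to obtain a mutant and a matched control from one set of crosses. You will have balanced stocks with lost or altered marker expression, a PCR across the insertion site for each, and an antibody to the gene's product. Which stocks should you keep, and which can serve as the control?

1. Hold all stocks for now. A line can lack detectable protein despite complete excision and unchanged coding sequence, and PCR reports only on the stretch amplified.
2. Test the antibody on animals lacking the gene, so you know what background looks like.
3. **Always check protein or phenotype in the intended control**, or you may use a mutant as your baseline. Stain homozygotes, or excision over deficiency, beside wild type and a known null.
4. Cross reproducibly weak lines to a deficiency and an independent null, scoring staining and phenotype. Complementation suggests a background mutation or staining problem.
5. If a line fails to complement, keep it, test cDNA rescue and stain the remaining stocks. These tests identify the gene but not the causal change.
6. Sequence the region, including introns, beside wild type and a normal excision, and look for rearrangements. Keep confirmed alleles even if they look harmless.

Staining everything is not a proven improvement on PCR screening. Do it if staining is easy or PCR yields no alleles. Otherwise, stay with PCR and verify the control.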